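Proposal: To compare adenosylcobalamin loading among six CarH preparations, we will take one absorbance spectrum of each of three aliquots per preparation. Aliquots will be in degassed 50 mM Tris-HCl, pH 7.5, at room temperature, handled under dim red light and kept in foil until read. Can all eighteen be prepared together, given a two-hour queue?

Review: Unequal evaporation or leakage of air might be suspected, but the obvious worry with a photoreceptor is bleaching, which the foil and red light address. The long wait in one concentrated buffer also caught my eye, because abundant additives can act unexpectedly, as when citrate-phosphate delays yeast growth for unknown reasons. Indeed, CarH's photogenerated Co(I) decays to Co(II) faster in Tris than in phosphate, which would matter greatly over two hours.

That loss requires Co(I), however, and these unphotolysed samples contain intact adenosylcobalamin, a Co(III) form that is stable in darkness. There is no Co(I) to preserve. Keep the Tris, prepare all eighteen together, read them against a buffer blank, and average each preparation's triplicates as usual.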